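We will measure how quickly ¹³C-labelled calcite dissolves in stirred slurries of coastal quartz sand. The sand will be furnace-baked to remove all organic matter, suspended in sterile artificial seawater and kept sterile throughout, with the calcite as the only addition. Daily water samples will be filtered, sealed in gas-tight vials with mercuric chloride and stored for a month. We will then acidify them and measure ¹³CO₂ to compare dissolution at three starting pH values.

Each stored vial will be taken to represent the water at the time it was drawn.

That reading needs checking when vials are stored with labelled organic carbon in them. Water from seagrass sediment slurries fed labelled sucrose sometimes shows signs of metabolism after poisoning, so ¹³CO₂ could accumulate on the shelf. Our label, however, is a mineral, and the sterile slurries contain no organisms to fix it into cells or organic products. The vials will hold nothing labelled to respire, and filtration removes the calcite grains before storage.

We will dose and mix each vial as usual. After acidification, we will determine total inorganic carbon and its ¹³C atom fraction against standards, accounting for both liquid and headspace. Excess ¹³C will be calculated as the inorganic carbon concentration multiplied by the difference between the measured and background atom fractions. We will fit its initial rise for each bottle and compare the slopes across pH treatments.

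Poisoning alone is sufficient for these samples, and the analysis will use the stored vials directly.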